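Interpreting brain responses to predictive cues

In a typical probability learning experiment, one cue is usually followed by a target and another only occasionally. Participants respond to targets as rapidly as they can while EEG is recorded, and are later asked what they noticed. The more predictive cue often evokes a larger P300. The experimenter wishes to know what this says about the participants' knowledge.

Knowing a contingency and using it are different things. Informed participants prepare on some trials and wait on others, and a simple cue average blends the two. A small difference can therefore reflect infrequent use of excellent knowledge.

Vary cue and behaviour one at a time, analysing correct trials separately by awareness and task phase. To fix behaviour, pair low- and high-probability trials of similar response time within participants, using each trial once. Calculate mean(high − low) amplitude at tolerances of 5, 10 and 15 ms. To fix the cue, pair the quickest and slowest thirds of high-probability trials and calculate mean(fast − slow) amplitude. Judge both against the unmatched difference with participant-level confidence intervals.

An absent matched effect, together with a speed effect like the original, points to trial-by-trial cue use. Knowledge then needs its own test, such as forced choice. A matched effect at every tolerance indicates sensitivity beyond speed. The evidence is limited and varies among laboratories, so run both contrasts on your own data, remembering that sparse pairs can conceal a small effect.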